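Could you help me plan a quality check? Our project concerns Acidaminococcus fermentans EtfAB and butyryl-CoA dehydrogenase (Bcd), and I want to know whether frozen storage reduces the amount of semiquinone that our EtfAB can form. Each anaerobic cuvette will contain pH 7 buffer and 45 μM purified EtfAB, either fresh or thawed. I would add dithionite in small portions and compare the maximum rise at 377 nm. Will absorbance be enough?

Yes, absorbance suits this comparison. The reading becomes misleading when EtfAB is reduced by NADH with Bcd in the same solution, where plenty of radical forms with hardly any change at 377 nm. Your cuvettes hold only EtfAB and receive dithionite. There is no partner to alter the spectrum, no partner flavin to overlap it, and no NADH absorbance to lose.

Here is how I would proceed.

1. Record the oxidized spectrum of each sample, and match the protein concentrations, temperature and path length.
2. Add small portions of fresh anaerobic dithionite, letting the reading settle each time.
3. Correct every spectrum for dilution by multiplying it by the current volume divided by the starting volume.
4. Continue until the 377 nm peak passes its maximum and begins to fall as hydroquinone forms.
5. Subtract the starting absorbance from the maximum, and repeat on independent aliquots.

Divide the mean rise for thawed protein by the mean rise for fresh protein, and report that ratio as the semiquinone-forming capacity retained after storage.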